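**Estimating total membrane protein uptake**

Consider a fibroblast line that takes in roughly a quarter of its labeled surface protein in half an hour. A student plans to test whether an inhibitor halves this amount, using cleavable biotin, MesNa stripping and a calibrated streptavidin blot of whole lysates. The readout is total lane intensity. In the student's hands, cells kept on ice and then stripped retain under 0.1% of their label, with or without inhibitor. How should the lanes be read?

The signal in the warmed, stripped lanes can be read directly as internalized protein.

That reading goes wrong when the biotin left outside after stripping is appreciable beside the amount taken in, since a blot counts both. It is a particular concern for individual proteins with little uptake. Laboratories differ in how much their strips leave, so the figure to consult is one's own never-warmed, stripped sample.

Here that figure is already available for both conditions. With a residual fraction r and uptake f, the surface contribution is r(1 − f) / [f + r(1 − f)]. Setting r to 0.001 and f to 0.25 gives about 0.3%. Even if the inhibitor halves uptake, the contribution stays below 1%. The question concerns whole lanes, so the behavior of a rare, slow protein does not alter the answer, and covering the remaining surface biotin with free streptavidin would gain nothing useful.

The student should load equal amounts under nonreducing conditions, keep the customary cold lane as the blank, divide by the unstripped total, and compare the treatments as planned.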